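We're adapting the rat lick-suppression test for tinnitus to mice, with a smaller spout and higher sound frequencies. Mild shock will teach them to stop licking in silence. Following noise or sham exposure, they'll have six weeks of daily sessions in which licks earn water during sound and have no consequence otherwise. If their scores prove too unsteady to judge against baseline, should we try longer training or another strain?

Before either, I'd look at the switch from a costly response during training to a free one during testing. Across many species, a response held down by punishment recovers when the punishment ends. Longer training might delay that, but is unlikely to prevent it for six weeks.

Your mice will probably lick increasingly in silence, shams included. You could mistake this for tinnitus or reject a perfectly good strain. In rats, removing shock does send controls past their baseline cutoff, whereas keeping it mild, intermittent and capped holds them steady and leaves tinnitus-like licking detectable. Whether mice allow the same balance needs checking.

Try leaving the training schedule in force after exposure. Find the lowest one-second shock that breaks each mouse's spout contact, without assuming that rat currents apply. Borrow the rat limits as a starting point: none in the first two seconds of silence, at most half of silent licks punished, two shocks per preceding sound band and ten per session. Pilot this with shams and exposed mice. If it transfers, shams should remain within their cutoffs for all six weeks while some exposed mice stay above theirs.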